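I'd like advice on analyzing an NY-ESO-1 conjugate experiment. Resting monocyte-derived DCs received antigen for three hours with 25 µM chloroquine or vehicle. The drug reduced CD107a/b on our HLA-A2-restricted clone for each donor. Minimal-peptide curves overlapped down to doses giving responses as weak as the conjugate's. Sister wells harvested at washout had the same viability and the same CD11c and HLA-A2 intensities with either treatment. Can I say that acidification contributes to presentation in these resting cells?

Yes, that is a reasonable reading. Chloroquine results become ambiguous when the drug lowers surface MHC-I and a saturating peptide control hides the loss. Your sister wells show that HLA-A2 was preserved under the assay conditions, and the overlapping peptide curves agree. You can proceed with the ordinary paired analysis.

1. Subtract the matching no-antigen background from each percentage of CD107a/b-positive T cells.
2. Average technical replicates within each donor.
3. Calculate percent inhibition as 100 × (1 − chloroquine response/vehicle response).
4. Plot the paired values and report mean inhibition with a confidence interval, treating donors as the independent units.
5. Show the peptide curves, viability and surface staining beside that plot.

You could write, "Chloroquine reduced cross-presentation by resting DCs without affecting HLA-A2 expression or presentation of added peptide, supporting a role for endosomal acidification."

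Keep the word "resting," since TLR4 stimulation can alter the route. A need for acidification also leaves room for a later proteasomal step, but your stated claim requires no further control.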